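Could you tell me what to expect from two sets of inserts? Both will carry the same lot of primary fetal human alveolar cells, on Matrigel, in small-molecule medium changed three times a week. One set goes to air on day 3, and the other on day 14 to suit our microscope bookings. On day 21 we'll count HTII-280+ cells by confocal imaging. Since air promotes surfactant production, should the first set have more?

Your prediction uses a treatment's effect on what cells make to forecast how many of them there will be. Those can pull in opposite directions. A condition that matures a population may be a poor one for building it, in which case starting it sooner costs cells.

That is how these cultures behave. By day 3 you will have a closed layer of type I-like cells, but most type II cells have yet to accumulate. They may depend on that layer as a niche, though this is unproven. Your first set will spend the accumulation period in air, so expect it to have fewer HTII-280+ cells, despite its longer exposure. I can't give you a reliable size for the gap.

Adopt the second schedule for routine work, because type II numbers rise better under medium and a later lift maintains them. Leave liquid in both chambers through day 14, feeding as planned. Then take off the apical medium, let junctions and surfactant production develop, and use the inserts between days 21 and 28.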